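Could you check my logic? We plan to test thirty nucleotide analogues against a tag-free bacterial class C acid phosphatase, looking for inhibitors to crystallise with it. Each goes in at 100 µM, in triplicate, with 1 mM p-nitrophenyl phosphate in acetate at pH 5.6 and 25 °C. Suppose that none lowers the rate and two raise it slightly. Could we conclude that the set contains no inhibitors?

You would be drawing a general negative from one condition, the one that suits the enzyme best. But the condition in which a catalyst works fastest needn't be the one in which it is most easily blocked, and a compound's effect can shrink or even change direction between them.

Your single condition is pH 5.6, so any analogue that inhibits only at higher pH would be written off, perhaps including the two apparent activators. Indeed, cAMP can stimulate a class C enzyme at pH 5.6 and inhibit it at pH 8. Nobody has established why, and the evidence is too thin to predict your analogues.

Before rejecting any, test all thirty in both 50 mM acetate at pH 5.6 and Tris at pH 8. If the alkaline reaction is slow, incubate longer within its linear range. Stop 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm, subtract enzyme-free blanks and divide by the vehicle rate at the same pH. Keep whatever reproducibly inhibits in either buffer, and give any stimulators a dose series in both.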